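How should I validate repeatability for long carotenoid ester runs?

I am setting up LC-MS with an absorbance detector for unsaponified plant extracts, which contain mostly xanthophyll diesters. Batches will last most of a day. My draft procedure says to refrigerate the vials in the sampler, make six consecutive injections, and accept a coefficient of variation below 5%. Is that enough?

No. Start by replacing refrigeration with a 20 °C tray, and use 0.1–0.2% BHT as your protection against oxidation. A diester such as zeaxanthin dipalmitate may dissolve perfectly in MTBE and ethanol at the bench, yet lose half its response or more during a long, cold queue. It probably crystallizes, although direct evidence is lacking. Your coefficient of variation would lump that steady loss together with noise, and six injections would not cover the full wait.

Test stability first. Load your most concentrated extract, inject immediately, and repeat every hour for a whole batch length. For each compound, fit area versus hours and compute drift (% per hour) = 100 × slope / intercept.

Falling diesters alongside steady free xanthophylls suggest precipitation, especially if mixing at room temperature restores the peaks. In that case, dilute or increase the MTBE while watching peak shape.

With the trend gone, choose separate drift and scatter limits from your data. Mass signals for these compounds can scatter by around 20%, so 5% may be unrealistic.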